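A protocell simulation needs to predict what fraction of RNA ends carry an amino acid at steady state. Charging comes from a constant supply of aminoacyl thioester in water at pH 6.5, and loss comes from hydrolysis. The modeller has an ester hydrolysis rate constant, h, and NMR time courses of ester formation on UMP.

Balancing charging, k[thioester](1 − f), against loss, hf, gives the charged fraction:

f = k[thioester] / (k[thioester] + h).

The measured k appears to follow diol acidity. UMP's phosphate monoester carries more charge than RNA's diester, probably raising the diol's pKa. Its much smaller k therefore underestimates f.

Nucleosides react comparably to diesters, with negligible 5′-OH acylation. Hence measure unprotected uridine instead:

k = initial rate of diol ester formation / ([uridine][thioester]).

Evidence from different labs is mixed, so check this value against a short RNA duplex before trusting the prediction.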